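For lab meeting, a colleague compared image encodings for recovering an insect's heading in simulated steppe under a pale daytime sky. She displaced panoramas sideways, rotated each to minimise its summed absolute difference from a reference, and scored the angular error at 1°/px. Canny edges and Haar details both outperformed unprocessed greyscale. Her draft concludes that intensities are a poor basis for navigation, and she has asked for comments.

The conclusion does not follow yet, because both winning encodings also turn uniform sky into zeros. Only greyscale had to cope with the large contrast between sky and plants, which probably ties the match to close, fast-shifting silhouettes.

She should take the renderer's sky mask, inspect it, and zero those pixels in reference and displaced images while preserving the rest. After confirming that this lowers contrast at the skyline, she should make it the main baseline, with unprocessed greyscale beside it. At her resolution, this alone can bring pixels level with edges and past wavelets. Any encoding that fails to beat it cannot be called better than intensities.

The revision should report the displacement at which 10% of locations err by over 22.5°, with other cutoffs as a check. It should span 0.5, 1, 2 and 4°/px, because wavelets seem to benefit from fine distant texture that coarse images lose. Adding an obstruction and 5° and 10° of pitch and roll will show how conditional the winner is. No ranking is well established across habitats.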